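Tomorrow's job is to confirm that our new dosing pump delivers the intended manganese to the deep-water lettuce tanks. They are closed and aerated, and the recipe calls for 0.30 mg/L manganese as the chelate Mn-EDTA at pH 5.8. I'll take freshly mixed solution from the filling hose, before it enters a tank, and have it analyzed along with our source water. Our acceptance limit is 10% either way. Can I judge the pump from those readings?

These readings will come from concentrate meeting water and going almost immediately into my sample bottle. They should therefore reflect the dose plus whatever manganese the source water brings.

I do remember that manganese accounts fail to close over a crop of closed, aerated deep-water lettuce. About half of the supply ends up measured in neither plants nor solution, which makes depletion a poor stand-in for uptake. If I wanted uptake, I would need the dry mass and manganese concentration of every plant part.

My sample will have spent no time in a growing tank, though, and fresh solution shows nearly all the manganese expected. That holds regardless of what happens to it later, so I have no reason to excuse a low reading or adjust it upward.

I'll subtract the source-water concentration and compare the difference with 0.30 mg/L. Anything from 0.27 to 0.33 mg/L passes. Outside that range I'll troubleshoot the dosing as usual, and inside it I'll sign off the pump and fill the tanks.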